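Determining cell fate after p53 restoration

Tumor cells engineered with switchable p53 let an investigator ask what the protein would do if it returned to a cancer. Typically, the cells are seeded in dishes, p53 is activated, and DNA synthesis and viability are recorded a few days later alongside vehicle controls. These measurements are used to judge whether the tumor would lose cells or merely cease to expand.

The answer can depend on how the cells are grown. A monolayer reports arrest adequately, yet may show no killing in a line that undergoes p53-driven apoptosis in three-dimensional matrix and in the animal. A general death inducer such as staurosporine cannot rule this out, because it does not test the response to p53.

The primary assay should therefore use embedded colonies, with flat cultures run in parallel. Grow several independent lines for two days in a 3:2 mixture of Matrigel and medium, then activate p53 for three days. Provide vehicle controls and inducer-treated cells lacking the switch in each format.

Label the unextracted gels with calcein AM and ethidium homodimer, and divide dead cells by total cells across multiple planes. Apoptosis requires an increase over vehicle in both this fraction and cleaved caspase-3, beyond the spontaneous death found inside large colonies. Measure arrest separately with EdU, and present results by format.

The supporting evidence is limited to one mouse lung cancer model, and experience differs among laboratories. Test the comparison afresh in each system.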